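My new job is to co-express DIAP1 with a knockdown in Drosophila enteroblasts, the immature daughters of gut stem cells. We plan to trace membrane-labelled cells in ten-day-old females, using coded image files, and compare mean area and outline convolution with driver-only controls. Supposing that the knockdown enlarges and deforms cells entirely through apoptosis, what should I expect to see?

Biased tracing is the obvious worry, but the coded files take care of that. I'm less sure about comparing averages when the groups could differ in a background quantity that influences the measurement, because its contribution gets credited to the hypothesis. In ageing brains, enlarged fluid cavities may both dilute spinal fluid proteins and contaminate MRI measurements, possibly inflating an apparent link between low protein and tissue damage.

Here that quantity would be cell area. If DIAP1 raises it, my cells might stay large and ragged even with apoptosis abolished, and I'd wrongly call the phenotype independent of death.

So I can't count on a return to normal. DIAP1 on its own can enlarge the parent stem cells, and bigger ones are more convoluted in any genotype. To learn whether enteroblasts follow suit, I'll add DIAP1-only and knockdown-only flies and plot shape against area in all four groups. If the two are linked, I'll compare gut medians among similarly sized cells. With a purely apoptotic phenotype, the combination should resemble DIAP1 alone, both in area and in shape at matched area.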